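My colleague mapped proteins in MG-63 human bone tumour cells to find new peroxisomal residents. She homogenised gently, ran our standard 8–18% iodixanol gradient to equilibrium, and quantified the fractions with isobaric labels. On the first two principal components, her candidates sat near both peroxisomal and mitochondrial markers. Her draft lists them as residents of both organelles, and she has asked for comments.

Dual residence does not follow, because the organelles themselves may have banded together. Examine later components first. If separation remains weak, profile nine sequential pellets up to 120,000 × g, plus the supernatant, from fresh gentle lysate. Such steps can resolve this pair, probably through size, although peroxisome/endoplasmic reticulum, reticulum/plasma membrane and lysosome/mitochondrion remain difficult. Outcomes are inconsistent across laboratories, and prepelleted mouse liver separates well on denser iodixanol, with peroxisomes lying deeper. She should therefore verify either scheme with marker blots before reassigning candidates.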